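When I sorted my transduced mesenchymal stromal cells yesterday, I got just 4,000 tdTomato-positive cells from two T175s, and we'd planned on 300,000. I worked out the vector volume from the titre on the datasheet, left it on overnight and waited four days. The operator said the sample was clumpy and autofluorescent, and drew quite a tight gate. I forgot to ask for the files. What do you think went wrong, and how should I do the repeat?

My best bet is low transduction, compounded by losses at the sort. Datasheet titres usually come from an easy line such as 293T, and the same dose can be several times less effective on MSCs. Clumps then get discarded as doublets or aborts, and a tight gate cuts out dim positives. You may also have started with fewer cells than planned, as a T175 often yields only 1 to 3 million MSCs.

Ask the facility for the FCS files and sort report, which they probably still have. Few positives among live singlets points to transduction, a poor singlet fraction or sort efficiency points to clumping, and a shifted population lying below the gate points to gating. If you have leftover cells, look at them under the microscope too.

Before scaling up, titrate a fresh aliquot on early-passage MSCs in a 12-well plate at about 50% confluence, trying datasheet MOIs of 1, 5, 20 and 50. Assuming it's lentivirus, use a small volume overnight with protamine sulfate at 50 to 100 µg/mL, since polybrene can impair MSC proliferation. Read at day four, and choose the lowest dose giving 30 to 50% positives with healthy cells. If none does, test the vector on 293Ts. A poor result there implicates the stock, while a good one suggests trying spinoculation or another promoter.

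For the sort, harvest before confluence with Accutase or TrypLE. Resuspend in calcium-free PBS with 1% BSA and 1 to 2 mM EDTA, add DAPI, and filter through 40 µm mesh just before running. Ask for a 100 or 130 µm nozzle and 561 nm excitation. Bring untransduced MSCs to set the gate, and plot tdTomato against an empty green channel so that autofluorescence falls on the diagonal. Collect into complete medium.

At 30% positive and 50% recovery, you need 2 million cells, so count first and bring 3 million. If the pilot exceeds about 90%, you may not need to sort.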